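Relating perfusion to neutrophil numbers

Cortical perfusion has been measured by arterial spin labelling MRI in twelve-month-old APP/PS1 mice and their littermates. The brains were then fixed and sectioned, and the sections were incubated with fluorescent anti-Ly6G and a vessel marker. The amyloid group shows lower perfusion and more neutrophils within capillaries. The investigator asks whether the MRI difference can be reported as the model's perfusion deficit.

It can. Anti-Ly6G becomes a concern when it circulates during flow measurement, because even non-depleting amounts may weaken neutrophil adhesion and partly restore flow in amyloid mice while leaving controls unchanged. Laboratories differ on this effect, and those who inject the label should test for it against a pre-injection baseline.

In this experiment the antibody touched only fixed tissue, so it cannot have influenced the scans. Take one cortical perfusion value per animal, compare the genotypes in the ordinary way, and present the unadjusted difference with its confidence interval.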